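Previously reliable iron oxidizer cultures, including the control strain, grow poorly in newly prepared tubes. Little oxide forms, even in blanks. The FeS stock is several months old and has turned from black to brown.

Your FeS has almost certainly oxidized. Good FeS is black, and once it turns brown it releases little Fe(II), which explains both the poor growth and the lack of oxide in the blanks. Replace it, since washing or adding more won't restore it.

1. Make a fresh batch from roughly equimolar ferrous sulfate and sodium sulfide. The usual recipe adds 46.2 g of ferrous sulfate heptahydrate and 39.6 g of sodium sulfide nonahydrate to 300 mL of stirred water at 50°C. Use pale blue-green sulfate crystals, and work in a fume hood away from acids because of the hydrogen sulfide risk.
2. Let the black precipitate settle in a full, stoppered bottle, decant, and refill with deoxygenated water. Repeat at least five times, until the pH is near neutral, because leftover sulfide inhibits growth. Collect the washes as sulfide waste.
3. Store it at 4°C in small glass bottles, completely filled or under nitrogen, and open one at a time. Expect about three months of use.
4. Pour tubes with old and new FeS side by side, each with blanks and the control strain. New blanks should develop diffuse orange oxide within a few days, and the control should form a sharp band within a week or two.

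If the new blanks also stay pale, measure Fe(II) just above the plug with ferrozine. Low Fe(II) points to the FeS preparation or a high medium pH, so check that the top layer is around 6.1 to 6.5 after gassing. Plenty of Fe(II) without rust suggests too little oxygen in the headspace. If the blanks look normal but nothing grows, the inoculum has probably weakened, so return to an earlier tube or frozen stock.

Meanwhile, refrigerate your last good cultures and transfer them generously once the new tubes are ready. If they can't wait, ferrous carbonate plugs are a good stopgap. In future, test each new batch before the old one runs out.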